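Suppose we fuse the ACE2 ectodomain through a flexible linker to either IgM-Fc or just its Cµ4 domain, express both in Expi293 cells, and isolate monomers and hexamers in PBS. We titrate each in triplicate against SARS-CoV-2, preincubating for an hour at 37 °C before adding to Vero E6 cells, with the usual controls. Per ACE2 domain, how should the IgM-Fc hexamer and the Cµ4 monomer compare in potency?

We should find the IgM-Fc hexamer considerably more potent than the Cµ4 monomer, even per ACE2 domain. As a rough estimate, we would expect its IC50 to be one to two orders of magnitude lower, although the exact factor depends on linker reach and the viral variant.

The reason is avidity. A lone ACE2 domain binds spike with an affinity in the tens of nanomolar or somewhat tighter, and once it lets go, it diffuses away. The hexamer carries twelve ACE2 domains, and a virion presents a few dozen trimeric spikes. After one domain binds, its neighbours are held close to other sites, and any that release can rebind while the rest keep the molecule attached. The bulky assembly may also obstruct nearby spikes and cross-link virions. Expressing concentration per ACE2 domain removes the simple advantage of having twelve copies, but leaves these benefits intact.

We might wonder whether the large Fc assembly destabilizes ACE2, so that we are comparing stability as well as valency. To change the ranking, it would have to inactivate most of the ACE2 domains during the assay. That is unlikely here. ACE2 folds independently, is separated from its partner by a flexible linker, and has the same kind of attachment in both constructs. The isolated proteins have also already folded, been secreted and spent days in culture at about 37 °C, so another hour at that temperature is a mild demand. Even losing half the hexamer's active domains would cost only a few-fold, well short of the expected gain.

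When we plot the triplicate titrations against molar ACE2 concentration, the hexamer's neutralization curve should therefore lie well to the left of the monomer's, and we can reasonably attribute that shift to multivalent binding.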